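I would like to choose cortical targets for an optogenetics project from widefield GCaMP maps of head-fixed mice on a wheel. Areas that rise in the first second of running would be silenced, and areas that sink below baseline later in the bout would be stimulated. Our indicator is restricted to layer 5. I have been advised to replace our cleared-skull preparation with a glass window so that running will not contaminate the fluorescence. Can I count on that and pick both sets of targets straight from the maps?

You can count on glass for large, fast rises, but not for the later dips. Through cleared skull, even calcium-insensitive GFP brightens quickly when a mouse starts running and then slowly dims. Glass largely removes the brightening. The dimming remains, even with expression confined to layer 5, so your maps could send you to stimulate an area that was never suppressed.

1. Fit the glass windows. You can then read a large, fast GCaMP rise as mainly calcium and use it to choose areas for silencing.

2. Prepare two or three mice expressing only GFP in layer 5, with the same windows and optics. This step matters most for your stimulation targets, because the artifact's share of a GCaMP response is not established and has to be measured on your rig.

3. Record them on the same wheel, and select bouts with speeds and durations like those of the GCaMP mice.

4. Process both groups identically. For each bout, calculate ΔF/F = (F − F0)/F0, where F0 is the mean fluorescence during the preceding rest.

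5. Plot averages aligned to running onset for every candidate area, before and after your usual correction. Compare the groups separately in the first second and later in the bout.

6. Keep your correction if the corrected GFP traces are flat or much smaller than the GCaMP responses in both periods. Where they are comparable, the first thing to try is a correction calibrated on GFP data and tested on GFP mice left out of the calibration. Simply subtracting the group averages is only approximate, since their brightness and background differ.

7. Put an area on the stimulation list if its late GCaMP decline clearly exceeds the GFP decline. If the two stay similar, leave it off unless electrode recordings show that its firing falls.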